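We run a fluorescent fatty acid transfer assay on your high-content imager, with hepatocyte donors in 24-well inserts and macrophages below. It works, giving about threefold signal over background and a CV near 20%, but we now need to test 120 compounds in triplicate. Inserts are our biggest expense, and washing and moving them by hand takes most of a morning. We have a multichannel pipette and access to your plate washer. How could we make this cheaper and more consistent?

I'd try replacing the inserts with conditioned medium transfer in 96-well plates, then confirm hits in your existing assay. Your 360 test wells would fit on six plates with controls. This depends on the signal surviving without coculture, so pilot that first.

1. Label hepatocytes in bulk or in 96-well plates, using your current probe conditions. Wash three times, including fatty-acid-free BSA in the first two washes, and keep the final wash as a carryover control.

2. Compare 6 and 24 hour collections, spun at about 300 g for five minutes and added neat or diluted by half. Start with 20,000 to 30,000 macrophages per imaging well, and run inserts alongside. Use the medium fresh and unfiltered, but pass a portion through a 0.4 µm filter for comparison. Medium may carry large vesicles or droplets that 0.4 µm inserts hold back, so a big drop warns that some real hits may not confirm in inserts.

3. To screen release, treat donors in their wells, remembering that compound carries over. To screen uptake alone, make one pooled batch of medium and treat the macrophages, which is cheaper and more uniform.

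4. Use the washer with slow dispensing against the wall and aspiration high enough to leave about 30 to 50 µL, adding cycles to compensate. Check cell retention on a spare plate, and use a sterile fluid path for cultures that continue.

5. Put each replicate on a separate plate, with about eight vehicle and eight low-signal controls per plate. Keep DMSO constant, ideally at 0.1 to 0.2%, and fill the perimeter with PBS if edge effects appear, which takes you to nine plates.

6. Fix in paraformaldehyde, add Hoechst and measure intensity per cell across several fields. Use cell counts to flag toxicity.

Check Z′ before screening. A threefold window with 20% CV in both controls gives about minus 0.2, whereas 10% gives 0.4, so reducing variation matters.

If conditioned medium is too weak, use 96-well insert plates, which move as one piece and save labor, though not necessarily money. Direct coculture with marked macrophages is cheaper, but includes contact and phagocytosis. Counterscreen hits for autofluorescence and effects on direct probe uptake.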